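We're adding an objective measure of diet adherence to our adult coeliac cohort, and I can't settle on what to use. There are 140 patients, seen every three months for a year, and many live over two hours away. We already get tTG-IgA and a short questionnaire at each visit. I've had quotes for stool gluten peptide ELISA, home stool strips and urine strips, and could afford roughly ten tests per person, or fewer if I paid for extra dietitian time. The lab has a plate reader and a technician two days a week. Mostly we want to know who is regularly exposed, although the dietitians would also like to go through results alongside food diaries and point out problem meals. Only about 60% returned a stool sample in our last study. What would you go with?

I'd go with home urine strips. Identifying regular exposure takes repeated samples, and at 60% return you'd lose much of stool's sensitivity advantage, possibly among the least adherent patients.

Budget for eight tests each, two per quarter, and put the remainder towards dietitian time. Prompt tests by text on unannounced days between visits, so people can't tidy up their diet beforehand. Use first morning urine, covering one weekday and one weekend day, and ask for a photograph at the specified reading time. Define regular exposure in advance, for example as three or more positives out of eight.

Urine also suits the dietitians, because it reflects roughly the previous day, whereas stool blends several days. Have patients record yesterday's food before testing, and reserve consultations for repeat positives. Results will suggest problem meals rather than prove them.

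The catch is that urine misses many small exposures, so negatives don't establish strict adherence. Keep a little money for stool ELISA in patients with persistent symptoms or raised tTG-IgA despite negative strips, which your technician could easily batch. Posted stool ELISA would be the better main test if trace exposure became your priority, while home stool strips still face the same reluctance to collect.

Try the process with twenty patients first, checking returns and whether faint lines show in photographs.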